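Picture a slab of thawed human brain, three millimetres thick, soaking for a month in metal salts to reveal its neurons. Kept warm, it digests itself, probably before the stain arrives, and few neurons appear. Microscopists therefore use ice water. The general point is that preparing a specimen doesn't stop its chemistry.

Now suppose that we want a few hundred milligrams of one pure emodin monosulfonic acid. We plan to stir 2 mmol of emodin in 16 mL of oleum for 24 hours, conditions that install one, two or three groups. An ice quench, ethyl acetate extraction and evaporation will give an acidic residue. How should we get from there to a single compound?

Again we have material stored with its own reactants, so its first forms should dwindle as later ones accumulate. The polysulfonic acids are our neurons, and residual acid and water presumably do the digesting. Rush to separate them, and we throw away material that would have become product. Here, then, the remedy is reversed, because we want the decay.

You might expect it to stall at a disulfonic acid. For emodin it doesn't, and you simply have to know that. Stir the whole unneutralised crude in acetonitrile/hexane at room temperature, and within about three hours essentially one monosulfonic acid remains. Follow it by NMR at zero, one and three hours, including both layers and any solid. Only when the polysulfonated signals are gone should you run your silica column, in 10:1 ethyl acetate/ethanol.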